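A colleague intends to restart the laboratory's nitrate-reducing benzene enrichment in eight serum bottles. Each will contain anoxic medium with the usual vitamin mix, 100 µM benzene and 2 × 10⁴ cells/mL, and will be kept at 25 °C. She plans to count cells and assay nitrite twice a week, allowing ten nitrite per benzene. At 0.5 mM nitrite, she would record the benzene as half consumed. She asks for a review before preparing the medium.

The detail that matters is the very small inoculum going into vitamin-supplemented medium. In one enrichment under these conditions, cells multiply quickly and nitrite reaches roughly 0.5 mM before any benzene is consumed. Her halfway reading could thus come from a bottle that still holds the full dose. Cell counts would not expose the error, because a dense culture can have degraded nothing.

Other community members may be growing on the vitamins, although a different donor could be responsible. She should not count on removing the background by leaving the vitamins out. I recommend these changes.

1. Prepare three extra bottles with identical medium and inoculum but no benzene. Assay nitrite colorimetrically in every bottle, and treat a similar rise in both groups as background.

2. Measure benzene by gas chromatography at the start and at each sampling. The decline in that measurement is her figure for consumption.

3. Measure nitrate and nitrite in those same bottles, and plot the three quantities against each other. In the known pattern, nitrate first falls without nitrite appearing. Nitrite then rises one-for-one with nitrate loss, and finally rises more slowly as benzene is used.

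4. Find the slowdown that follows the one-for-one stretch, and confirm that benzene loss begins there. Low nitrite per nitrate is insufficient alone, since it also occurs at the outset. Her transition need not fall at 0.5 mM.

5. Compare bottles by degradation stage. Identically inoculated bottles can finish within four weeks or remain unstarted after a month.

She should also avoid subtracting the early nitrite and dividing the rest by ten, which underestimates later consumption severalfold in that enrichment. Early readings should go into her notebook as nitrate-reducing activity, probably with little or no benzene used. I would approve the plan with these changes and define halfway as 50 µM benzene remaining by chromatography.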